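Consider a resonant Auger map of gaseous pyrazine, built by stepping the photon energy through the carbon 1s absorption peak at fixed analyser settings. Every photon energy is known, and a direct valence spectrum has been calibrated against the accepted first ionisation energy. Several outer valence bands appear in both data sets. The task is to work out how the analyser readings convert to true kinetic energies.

One would normally assign the first visible peak the adiabatic energy, but this assumes that the origin stays recognisable on resonance.

To see why it may not, write the reading for a level with vibrational energy E_v as KE = hν − BE_0 − E_v − Δ, where BE_0 is the adiabatic energy and Δ is the required correction. Resonance leaves these positions alone. Intensities, however, now depend on how the nuclei move before decay, and exciting equivalent atoms can activate new modes by breaking symmetry.

If level v is taken for a faded origin, the inferred correction is hν − BE_0 − KE = Δ + E_v. Kinetic energies end up too high, typically by one to a few tenths of an eV.

An unchanged envelope, by contrast, keeps its maximum at the same binding energy. So overlay every isolated one-hole band on its direct counterpart at matched resolution throughout the map, and select the least changed, even if another is sharper. Read its peak's direct binding energy, BE_ref, and resonant position, KE_ref. Add Δ = (hν − BE_ref) − KE_ref to each spectrum's axis.

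Finally, plot Δ against hν. If it follows the absorption profile, your reference is probably moving too.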